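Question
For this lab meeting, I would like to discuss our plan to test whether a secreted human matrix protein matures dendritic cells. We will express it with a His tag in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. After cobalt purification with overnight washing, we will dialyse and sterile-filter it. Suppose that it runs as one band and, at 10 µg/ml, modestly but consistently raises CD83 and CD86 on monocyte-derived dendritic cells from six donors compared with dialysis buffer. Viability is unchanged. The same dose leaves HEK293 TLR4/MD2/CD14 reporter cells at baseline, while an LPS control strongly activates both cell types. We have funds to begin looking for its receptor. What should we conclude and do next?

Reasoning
Before spending money on a receptor, I need to know whether anything else in that tube could raise CD83 and CD86. Ordinary endotoxin is my first thought, but the strain makes lipid IVA, and the reporter stays silent while responding to LPS. Lipid IVA can antagonise human TLR4 and might mask stray LPS, though it should do so on dendritic cells too. Leached cobalt also seems unlikely after dialysis, and unchanged viability argues against maturation driven by dying cells.

But ClearColi is still E. coli in other respects. It makes lipoproteins, which stimulate TLR2 at very low concentrations. I know that monocyte-derived dendritic cells express TLR2, whereas HEK293 cells have little or no functional TLR2 unless it is supplied. Lipoprotein contamination would therefore produce exactly this combination of modest maturation, a silent TLR4 reporter and a working LPS control.

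Does the purification exclude it? A contaminant at one part in a thousand would reach 10 ng/ml and be invisible on the gel. Hydrophobic material can cling to a sticky matrix protein through overnight washing, dialysis and filtration. Dialysis buffer would not contain that cargo, and six donors would simply respond to the same contaminant six times. Nothing here separates the protein from what travels with it.

An empty-vector purification is tempting, but could come out clean because it lacks the carrier. Blocking TLR2 would be suggestive, yet would leave me wondering whether the protein itself is a TLR2 ligand, and would miss other bacterial products. Changing the source addresses those possibilities together, and mammalian secretion should also give this protein more natural folding and modifications.

I think contamination is a serious risk, at least as plausible as intrinsic activity, although unproven. At the meeting I will conclude only that this preparation raises maturation markers, probably independently of TLR4. We should make the protein in mammalian cells and compare the two preparations at matched molar doses on the same donors' cells. The receptor search should wait until the mammalian version proves active.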